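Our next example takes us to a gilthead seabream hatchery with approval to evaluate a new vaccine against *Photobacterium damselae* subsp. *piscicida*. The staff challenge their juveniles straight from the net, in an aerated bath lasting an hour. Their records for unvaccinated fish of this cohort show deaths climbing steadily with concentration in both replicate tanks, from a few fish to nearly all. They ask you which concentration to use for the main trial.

You may remember that intact yellowtail kingfish, dipped for only two minutes, die too seldom and too erratically for titration to help. They need a small tail cut under anesthesia to let the bacteria in. But look at these seabream records. Mortality already tracks concentration, so entry is working and there is no reason to wound anything. Take the concentration that kills about 60–80% of unvaccinated fish, verify it by plating, and bathe both groups identically. Then report relative percent survival, which is 100 × (1 − vaccinated mortality/control mortality).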